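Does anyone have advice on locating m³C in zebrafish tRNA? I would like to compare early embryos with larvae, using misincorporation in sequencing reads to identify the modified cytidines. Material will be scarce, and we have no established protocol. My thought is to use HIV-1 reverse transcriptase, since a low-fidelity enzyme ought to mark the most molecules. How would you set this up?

I would begin with ProtoScript II. To mark a molecule usefully, the enzyme has to insert a wrong base and keep going. On synthetic m³C RNA, the HIV reaction terminates more often and offers no gain in mutations, which is a poor bargain with scarce material.

That ranking covers one sequence context, and ProtoScript II's recovery of nearly all known sites is in human tRNA. For fish, add a synthetic m³C spike-in to check performance in your own libraries.

After 3′ adapter ligation, demethylate about two-thirds of each sample with AlkB D135S (two hours, 25 °C), keeping the remainder as untreated replicates. Reverse transcribe for one hour at 42 °C in the manufacturer's buffer with 1 mM dNTPs, 10 mM DTT and RNase inhibitor, then attach the second adapter to the cDNA.

For each C, divide non-C calls by depth. Try thresholds of 20 reads, 20% mutation and a 50% drop with AlkB, adjusting them against unmodified cytidines and replicate agreement. Compare stages by relative rates at the passing sites, and confirm any new site independently before reporting it.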